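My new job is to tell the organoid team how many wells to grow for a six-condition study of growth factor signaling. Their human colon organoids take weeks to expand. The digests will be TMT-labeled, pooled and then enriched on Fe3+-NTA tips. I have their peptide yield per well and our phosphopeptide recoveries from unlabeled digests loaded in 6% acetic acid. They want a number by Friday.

Those recoveries could make me order too few wells, because TMT-labeled phosphopeptides can flow through under that loading condition. I will load in 0.5% aqueous acetic acid, near pH 3, and measure recovery myself, since no dependable general figure exists. I will spike equal amounts of TMT-labeled phosphopeptide standards into spare labeled digest, before enrichment in one aliquot and afterward in another. The before-to-after area ratio gives recovery. The pool I need is our usual input times unlabeled recovery over labeled recovery. Dividing by six, then by yield per well, gives wells per condition.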